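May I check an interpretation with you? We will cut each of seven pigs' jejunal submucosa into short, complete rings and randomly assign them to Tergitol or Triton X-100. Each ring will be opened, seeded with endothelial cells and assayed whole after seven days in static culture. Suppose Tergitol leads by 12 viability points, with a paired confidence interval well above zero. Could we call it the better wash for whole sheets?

Yes, you could. Comparisons on this material become misleading when treatments land on different sides of the sheet, because its smooth region can support endothelial cells much better than its wrinkled region. Your rings span the full circumference and are assayed whole, so both detergents are judged on both regions. Random assignment takes care of position along the gut.

Average the rings for each detergent within each pig, and use the ordinary paired analysis. With the result you describe, conclude that Tergitol gives better whole-sheet viability at one week under your culture conditions.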